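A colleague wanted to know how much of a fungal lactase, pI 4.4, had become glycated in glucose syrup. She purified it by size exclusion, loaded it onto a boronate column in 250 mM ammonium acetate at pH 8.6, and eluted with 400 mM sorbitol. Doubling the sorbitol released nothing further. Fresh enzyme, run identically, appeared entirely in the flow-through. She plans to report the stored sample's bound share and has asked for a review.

A hasty verdict that her figure is inflated would discard a sound measurement. Acidic proteins can stick to boronate columns without carrying sugar when loaded in 250 mM ammonium acetate or with magnesium. That shows up as binding in unstressed material and calls for lowering the salt toward 100 mM. Her fresh enzyme passed straight through, so this buffer is not causing that problem. She should keep her conditions, divide the blank-corrected bound area at 280 nm by the bound plus flow-through areas, and report this apparent glycated fraction beside the control.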